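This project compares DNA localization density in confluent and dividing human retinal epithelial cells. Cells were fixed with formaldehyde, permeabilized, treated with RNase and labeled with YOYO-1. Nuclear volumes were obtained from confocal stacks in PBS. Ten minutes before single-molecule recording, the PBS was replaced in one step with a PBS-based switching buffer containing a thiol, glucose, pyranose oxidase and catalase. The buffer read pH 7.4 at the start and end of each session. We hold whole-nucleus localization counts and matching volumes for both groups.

Analysis plan. We first considered whether the PBS volumes describe the nuclei as they were during recording. They can fail to do so when fixed cells are plunged into solution near pH 3.6, which can take away about two fifths of nuclear volume in minutes. Such experiments call for slow acidification on the sample. Our exchange was quick, but the buffer stayed at pH 7.4, as expected with pyranose oxidase, which does not acidify it. Acid shrinkage therefore does not arise, and the volumes will be used as measured.

1. We will correct drift, filter poor fits and merge detections in consecutive frames, using identical settings for both groups.
2. We will calculate each nucleus's density as N/V, where N is its localization count over a fixed number of frames and V is its volume in PBS.
3. We will average the densities within each independent culture and compare groups with cultures as the replicates.
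4. We will report the difference with its confidence interval, in localizations per cubic micrometer.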